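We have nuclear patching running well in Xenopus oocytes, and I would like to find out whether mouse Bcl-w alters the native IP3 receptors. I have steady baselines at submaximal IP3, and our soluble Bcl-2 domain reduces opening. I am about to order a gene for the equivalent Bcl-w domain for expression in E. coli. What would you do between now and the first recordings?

Order full-length Bcl-w, including its hydrophobic C terminus, with an N-terminal tag. Bcl-2 working without its anchor cannot vouch for a relative, as the same deletion can cost Bcl-xL its inhibition of IP3R1. After purification, use intact mass to exclude tail clipping. Then titrate the protein against Bax-driven dye release from liposomes, because a stable fold does not prove activity on membranes. Whether Bcl-w needs its tail here is uncertain, so record with full-length protein and the short domain at matched doses, alongside vehicle.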